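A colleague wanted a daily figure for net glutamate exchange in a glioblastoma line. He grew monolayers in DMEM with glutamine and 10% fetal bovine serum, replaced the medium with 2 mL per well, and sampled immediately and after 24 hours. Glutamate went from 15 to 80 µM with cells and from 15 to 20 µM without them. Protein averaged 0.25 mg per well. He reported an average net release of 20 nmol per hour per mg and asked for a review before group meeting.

The calculation is sound. The thing to rule out with a day-long interval is that the cells exhausted the glutamate partway through. That can happen with patient-derived monolayers in serum-free physiological medium, which may consume their roughly 100 µM in about 3 hours. The final sample then records the size of the supply, and finding the rate takes early sampling. Experience of this is mixed across labs, so it is worth checking the direction of change and the final level in any new culture.

These cells were grown with serum in conventional medium, and glutamate accumulated. Nothing was exhausted, so the difference between his samples is a fair measure of the day's net exchange.

The cultures gained 65 µM and the blanks gained 5 µM, leaving 60 µM attributable to the cells. In 2 mL, that is 120 nmol. Dividing by 24 hours and 0.25 mg gives 20 nmol per hour per mg, as he found. He can present it as it stands, labelled as a 24-hour average.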